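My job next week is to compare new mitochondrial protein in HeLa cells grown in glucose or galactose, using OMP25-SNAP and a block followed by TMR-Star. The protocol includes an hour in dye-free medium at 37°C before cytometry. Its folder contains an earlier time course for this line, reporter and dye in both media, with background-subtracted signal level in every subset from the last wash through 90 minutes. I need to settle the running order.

The hour in the incubator is the step I want to think through. A rest misleads when cells dispose of labeled protein while the free dye is leaving. Once-divided, activated mouse CD8+ T cells do this with Oregon Green-labeled OMP25-SNAP: autophagy removes enough over two hours that some look as though they never made any. With an unfamiliar system, I would read straight after washing and follow the signal over time.

That check is already in the folder, though. It uses my cells, reporter, dye and media, begins at the last wash, and extends beyond my rest. The signal holds in each subset, so there is no fading population hidden in an average. The washout conceals no synthesis here, and a bafilomycin arm would add nothing to this comparison.

I'll block and label both cultures together, with the same synthesis interval and the normal untagged and freshly blocked controls. Then I'll give them their hour at 37°C and compare background-subtracted medians as the protocol says.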